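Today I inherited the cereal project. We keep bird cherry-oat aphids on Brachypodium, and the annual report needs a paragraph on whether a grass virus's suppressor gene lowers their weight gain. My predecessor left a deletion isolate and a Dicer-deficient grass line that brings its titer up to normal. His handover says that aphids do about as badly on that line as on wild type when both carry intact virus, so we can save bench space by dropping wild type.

I have to keep wild type, because its response to intact virus is what I am explaining. Losing Dicer activity might replace feeding avoidance with toxicity while leaving weights unchanged. The same coincidence could make the deletion look irrelevant.

So I will sow both lines for mock, intact and deletion inoculations and recheck titers. Alongside the five-day weighings, I want 12-hour electrical penetration traces from about 15 adults per group. The weighed nymphs then move to healthy wild-type grass for another growth measurement, as do their genotype-matched mocks.

I will infer deterrence if phloem intake falls and growth rate rebounds, and toxicity if intake holds or rises but growth stays depressed. Mixed evidence gets no label.

Then I can ask which group behaves like normally infected wild type. If the deletion does at restored titer, the trigger lies elsewhere, though the suppressor may aid accumulation. An effect peculiar to intact virus in the Dicer line cannot explain normal infection. The precedent is thin and from Arabidopsis, so these assays must decide it for grass.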